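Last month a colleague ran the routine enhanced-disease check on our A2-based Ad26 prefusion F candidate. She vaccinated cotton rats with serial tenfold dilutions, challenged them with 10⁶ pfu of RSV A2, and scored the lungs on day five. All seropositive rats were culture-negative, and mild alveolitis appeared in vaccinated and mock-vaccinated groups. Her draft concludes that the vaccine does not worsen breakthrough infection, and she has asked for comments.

The conclusion is untested, because no responder had a demonstrable breakthrough infection. Matched protection holds even against this heavy inoculum, which may itself explain the shared alveolitis. She should repeat the work with RSV B Wash 18537 at the standard 10⁵ pfu, concentrating animals at 2×10⁵ to 6×10⁵ vaccine particles, especially the low end. Both changes matter, since cross-protection closes the window around 10⁶ particles, and tenfold dilutions can skip it entirely. After confirming that range with her lot, she should assess the seropositive, infected rats separately.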